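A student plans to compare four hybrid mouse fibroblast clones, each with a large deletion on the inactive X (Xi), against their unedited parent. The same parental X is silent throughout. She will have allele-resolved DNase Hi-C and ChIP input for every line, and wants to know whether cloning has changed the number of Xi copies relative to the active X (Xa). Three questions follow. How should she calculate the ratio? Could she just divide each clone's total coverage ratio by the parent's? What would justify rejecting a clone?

**Answer 1.** She should use only trans pairs, which connect different chromosomes. After removing duplicates and keeping primary alignments with mapping quality of 30 or more, she counts read ends by allele, leaving out the deleted interval on both homologs. She then divides the Xi-parent/Xa-parent ratio on the X by the same library's genome-wide ratio, checking each autosome for aneuploidy. One copy of each X gives a value within a few percent of 1.

**Answer 2.** No. Cis pairs, which lie within a chromosome, make total coverage overstate the Xi by around 10–20% despite genome-wide normalization. The overstatement can be greater in an edited clone than in its parent, so the quotient may still suggest a gain.

**Answer 3.** She needs independent evidence, since trans counts may not size a true change correctly. She should compare both Hi-C ratios with ChIP input, trusting the input in a conflict. She should keep clones whose excess appears only in total coverage, and reject one for imbalance only after karyotyping or X-paint FISH confirms it.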